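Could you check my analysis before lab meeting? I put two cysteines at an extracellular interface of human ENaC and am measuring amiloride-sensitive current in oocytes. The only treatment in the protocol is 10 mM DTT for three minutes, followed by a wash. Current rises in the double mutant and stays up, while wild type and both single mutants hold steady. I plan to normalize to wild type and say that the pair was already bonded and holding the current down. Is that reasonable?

Yes, proceed as planned. Normalizing to wild type can mislead when peroxide irreversibly inhibits a channel through a lone engineered cysteine and that loss gets counted as linking. You applied no oxidant, and your single mutants were steady, so that concern does not arise.

Calculate R as amiloride-sensitive current after DTT divided by that before, and report R_double / R_wildtype as the fold increase. A rise confined to the double mutant supports a spontaneous bond. Describe it as a whole-cell effect, because the fractions bonded before and after DTT are unknown.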